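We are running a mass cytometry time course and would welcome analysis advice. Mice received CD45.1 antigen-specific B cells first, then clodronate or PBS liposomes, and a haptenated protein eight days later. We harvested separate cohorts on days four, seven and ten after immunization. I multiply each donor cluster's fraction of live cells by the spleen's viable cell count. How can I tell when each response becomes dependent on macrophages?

Your estimates carry the size of the entire B cell compartment, whatever instrument measures them. Clodronate can cause a deep, lingering loss there, pulling every curve down even when surviving cells respond normally.

Draw total lymphocyte and B cell curves as results in their own right, counting CD138-positive clusters with weak CD19 as B cells. Where treatment reduces that compartment, plot 100 × donor cluster events ÷ the same mouse's B cell events. Switch to host B cells if donors contribute substantially. Compare treatments at each harvest on the log scale, blocking by experiment. Look for clusters that decline on this measure and also within the donor population, since those suggest selective dependence.

Not every lab sees the same pattern, so verify it with unimmunized mice at matching times. Comparable donor frequencies support the denominator. Preserved donor numbers amid host loss call for absolute counts. When neither is comparable, scale responder counts to each treatment's average unimmunized donor count. Your original curves still describe total output.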